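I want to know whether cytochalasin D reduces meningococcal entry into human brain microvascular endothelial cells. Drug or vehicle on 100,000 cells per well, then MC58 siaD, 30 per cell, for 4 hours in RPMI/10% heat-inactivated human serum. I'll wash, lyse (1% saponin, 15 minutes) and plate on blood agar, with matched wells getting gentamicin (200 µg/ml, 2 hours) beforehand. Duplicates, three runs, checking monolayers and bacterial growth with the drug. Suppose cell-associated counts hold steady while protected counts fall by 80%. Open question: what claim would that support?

Gentamicin enters mammalian cells poorly over two hours, so it kills exposed meningococci while sparing those inside. Wells without it give adherent plus internalised bacteria, and wells with it give viable internalised bacteria. Saponin then releases them by complexing with cholesterol in the host membranes.

Could saponin kill the meningococci too? Their membranes lack cholesterol, and 1% for 15 minutes is an ordinary lysis condition for this organism, so substantial killing is unlikely. Drug and vehicle wells also get identical lysis, meaning any modest proportional loss cancels in the comparison. To create this result, saponin would have to kill about four fifths more of the bacteria specifically in drug-treated, gentamicin-treated wells. There is no good reason to expect that from a drug that acts on eukaryotic actin.

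The counts can therefore be read directly. Steady cell-associated numbers indicate that attachment is preserved, and since internalised bacteria are normally a small share of that total, a large fall in entry need not visibly lower it. With intact monolayers and normal bacterial growth, the drop in protected counts points to reduced uptake.

The supported claim is that cytochalasin D reduces entry of unencapsulated MC58 siaD into these endothelial cells by about 80%, or fivefold, without measurably affecting adhesion, so efficient entry depends on host actin polymerisation. I'll report protected counts as a fraction of cell-associated counts, relative to vehicle, with the spread across the three runs.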